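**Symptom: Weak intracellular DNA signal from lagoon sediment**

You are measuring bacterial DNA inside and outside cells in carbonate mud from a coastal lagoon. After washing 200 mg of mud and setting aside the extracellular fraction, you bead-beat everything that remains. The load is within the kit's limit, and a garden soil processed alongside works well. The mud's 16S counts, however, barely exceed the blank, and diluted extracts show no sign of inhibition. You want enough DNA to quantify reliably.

**Remedy:** Keep the mud out of the bead tube. Particles may capture released DNA or protect cells, so even a permitted load can remove more signal than its attached bacteria add. Soil often benefits from retained solids and is therefore a misleading control.

Suspend 200 mg in 800 µL of 0.12 M sodium phosphate, pH 8, with 50 mg of acid-washed polyvinylpolypyrrolidone. Give it two gentle 5-minute mixes, chilling between them. Settle the grains (500×g, 10 minutes, 4 °C), then rewash twice with 400 µL. Centrifuge the combined supernatants (10,000×g, 30 minutes, 4 °C). Lyse only this pellet, and purify extracellular DNA directly from the liquid.

**Confirm the fix:** Success varies between laboratories. Spike replicates with distinguishable gram-positive cells, gram-negative cells and free DNA, about 10^7 copies apiece, 15 minutes before washing. Using unchanged buffers, compare pellet, solids and their mixture by digital PCR, dividing total recovered copies by copies added. Exclude the solids if the mixture trails the pellet. Check both fractions for crossover, and compare native 16S yields and profiles, because resident cells may cling harder.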